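A vehicle-soaked implant can recruit macrophages that get blamed on surgery

A collagen sponge soaked only in buffer raises macrophage numbers in nearby ganglia and nerves beyond what surgery alone produces. This happens in rat dorsal root ganglia and spinal nerves a week after implantation beside the spine, although the sponge probably touches neither. Yet the nerve injury marker ATF-3 rises similarly at 24 hours with or without the sponge. Raised ATF-3 therefore does not show that surgery explains the macrophages.

The experiments at risk deliver a drug on an implanted carrier and use the carrier with vehicle as their only operated control. Be alert when macrophages rise equally in both groups relative to naive or opposite-side tissue. Blaming the operation can hide an effect of your own delivery system, because both groups received it.

The implant as a whole, sponge plus buffer, causes the extra macrophages. One possible explanation is that they arrive to resorb collagen or repair tissue. Another is that the acidic buffer attracts them. Their numbers alone do not tell you whether they are harmful.

Include three groups with identical surgical exposure: surgery alone, carrier with vehicle, and carrier with drug. Comparing the first two reveals the implant's effect, and comparing the last two reveals what the drug adds. Naive or opposite-side tissue cannot replace surgery alone, because it lacks both the operation and the implant.

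Assess macrophages separately from ATF-3. Counting ED1-positive (CD68) cells per tissue area in both ganglion and nerve is a workable method. Bulk CD68 mRNA can be inconclusive even when counts show an excess.

To check your own material, compare about five surgery-only animals with five given the vehicle-soaked carrier, counting blind in evenly spaced sections at day 7. Attribute any clear excess to carrier plus vehicle, and otherwise report that no effect was detected at that time and sample size.

The effect is known for one collagen product at one site after one week. With other carriers, vehicles, sites or species, run the same comparison before treating the implant as inert.

If you need to say why macrophages rose, include the surgery-only group. If you cannot, report the rise as the combined effect of surgery and implant, and do not assign it to surgery.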